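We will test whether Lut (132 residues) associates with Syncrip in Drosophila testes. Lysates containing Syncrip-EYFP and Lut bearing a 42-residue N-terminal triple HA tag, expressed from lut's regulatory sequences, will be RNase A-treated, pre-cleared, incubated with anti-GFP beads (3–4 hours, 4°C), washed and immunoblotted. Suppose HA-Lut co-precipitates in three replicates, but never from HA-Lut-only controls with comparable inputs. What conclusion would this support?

Your HA-Lut-only control addresses the likeliest source of a false positive, which is Lut sticking to the beads or antibody. With comparable inputs, its absence from those precipitates shows that recovery depends on Syncrip-EYFP.

The tags deserve a thought, since the triple HA is about a third of Lut's length and the control contains no EYFP. To mislead you, though, a tag would have to create the association, for example through Lut binding EYFP strongly enough to survive washing. Neither tag is generally prone to this, and a large tag on a small protein is more likely to disrupt binding than to create it. Using lut's own regulatory sequences also makes gross overexpression less likely. An unrelated EYFP fusion would formally test EYFP binding, but I would expect it to be negative.

Because Syncrip binds RNA, the two proteins could also simply occupy the same transcript. RNase A treatment should break most such bridges, with digestion able to continue during the bead incubation. A protected fragment or poly(A) stretch could survive, but both proteins would have to remain attached to that same piece, and nothing here points to that.

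The result would support the conclusion that Lut associates with Syncrip in testis lysates, in a manner resistant to RNase A and therefore probably mediated by protein contacts. You can reasonably describe the tagged proteins as members of a common complex, leaving open whether they touch directly or through another partner.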